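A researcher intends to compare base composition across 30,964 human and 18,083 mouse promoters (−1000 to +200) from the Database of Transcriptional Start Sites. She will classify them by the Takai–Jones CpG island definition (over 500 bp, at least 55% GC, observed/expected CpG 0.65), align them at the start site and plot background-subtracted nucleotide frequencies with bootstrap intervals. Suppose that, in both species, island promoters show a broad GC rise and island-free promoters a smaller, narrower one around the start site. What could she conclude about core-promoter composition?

Part of the contrast comes from the sorting itself. Island promoters are selected for a long GC-rich stretch, and the others for lacking one, so the broader, larger rise is largely expected. The definition does not, however, require a peak at the start site in the island-free class, making that the informative observation.

That class will include short islands that miss the cutoff, probably more often in mouse, where islands tend to be weaker. These could contribute appreciably, so "island-free" means only that a promoter fails this definition. Seeing whether the peak persists in the most CpG-poor promoters would show how widely it is shared.

Background also differs between classes, since islands favour GC-rich regions. Subtracting one genome-wide value could leave offsets of several percentage points, but an offset cannot create a narrow peak aligned to the start site. Local flanks would be the better reference for comparing heights.

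She could conclude that, in both species, core promoters are on average locally GC-enriched even without a Takai–Jones island. She should describe the broad rise as largely built into the classification, and avoid claiming that every promoter has the peak, that the classes use distinct mechanisms, or that GC enrichment causes initiation.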